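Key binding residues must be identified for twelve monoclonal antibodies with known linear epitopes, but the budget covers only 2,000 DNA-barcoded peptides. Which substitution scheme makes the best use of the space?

I'd use a reduced panel of six chemically different substitutions at each epitope position. You have about 166 peptides per antibody, so all 19 replacements would cover only eight positions with hardly any controls, while alanine alone would leave most of the space unused.

Use alanine, aspartate, lysine, leucine, phenylalanine and serine, which between them test size, charge and hydrophobicity. Where the native residue is already in the panel, use a close relative, such as glutamate for aspartate, or glycine for alanine. I'd leave out cysteine because introducing a lone one tends to lower enrichment in PepSeq-style assays wherever it sits, possibly through disulfides, so a loss says little about that position. I'd also skip proline because its backbone effects are hard to interpret.

For a 12-residue window, that makes 72 variants, or 144 peptides with two DNA encodings each, which protects against dropouts and barcode effects. Add six encodings of the parent, two scrambled controls and about ten truncations to check the boundaries. That comes to 162 per antibody and 1,944 overall. Keep each epitope centred in the same native flanks throughout, since flanking changes alone can move the signal substantially either way, and let short epitopes donate space to longer ones. Give the parent generous replication, because every comparison depends on it.

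Run each antibody separately against the whole pool, in triplicate at about 0.1, 1 and 10 µg/mL, with buffer-only wells and a sequenced input. The other eleven sets provide free negative controls. Normalise to input and then to the parent, using a concentration below saturation, since excess antibody makes weakened variants look normal. Call a residue key when most substitutions reduce binding substantially and both encodings agree.

Full substitution is better if the cores are only six or seven residues long, or if you need to predict cross-reactivity or escape, although you would lose the duplicate encodings. Antibodies that share an epitope can share peptides, which may make this affordable. If the epitopes are only located to within 25 or 30 residues, scan the whole stretch with alanine and one charged residue instead. Either way, confirm two or three key changes per antibody by competition ELISA.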